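Ten equivalents of ammonium acetate and two of cyanoborohydride make a good starting dose for labelling ketones in natural organic matter. Use five times as much, and the labelling can fall by about half. The cause is unknown, so chemists have to find the best dose by comparison.

Regrowing tooth enamel also resists hurry. A peptide coating can guide aligned crystals in artificial saliva, yet yield only disordered mineral in a strongly supersaturated solution, probably because precipitation takes over. These cases share a pattern, in which the most intense conditions give less useful product.

Exercise.

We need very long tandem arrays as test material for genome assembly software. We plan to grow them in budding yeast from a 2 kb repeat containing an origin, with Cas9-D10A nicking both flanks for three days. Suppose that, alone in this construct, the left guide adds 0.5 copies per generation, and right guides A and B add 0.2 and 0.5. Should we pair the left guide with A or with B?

Solution. Choosing by addition assumes that output keeps climbing with input. Wherever a process has an optimum, that extrapolation flatters the strongest setting. Nicking takes the place of reagent or mineral concentration, and array length is the product. The sums, 0.7 for A and 1.0 for B, could thus leave us with shorter test arrays.

Choose A. The chemical cases suggest easing off, but only yeast experiments tell us to do so on one flank. Two strong nicks can be less than additive or fail entirely, possibly because simultaneous breaks impede repair. A strong and a moderate nick can reach two to three times their sum, and even a nearly silent partner can help. A has a suitable 40% of the left guide's rate at the actual position. Since pairs vary, measure the gain in three cultures beside single-guide and no-guide controls, and verify the arrays with long reads.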